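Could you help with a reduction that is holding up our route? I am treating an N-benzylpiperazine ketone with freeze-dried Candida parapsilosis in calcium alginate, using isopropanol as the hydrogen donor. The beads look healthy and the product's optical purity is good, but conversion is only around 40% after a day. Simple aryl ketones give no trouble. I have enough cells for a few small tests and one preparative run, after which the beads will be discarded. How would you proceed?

Replace the calcium bath with chilled 2% w/v zinc chloride. With this yeast, fresh zinc beads can add tens of percentage points to a slow ketone's conversion, even with a piperazine present. Your simple ketones react too readily to reveal what calcium may be costing you. People avoid zinc as toxic, but its penalty emerges on repeated reuse, which you aren't planning.

1. Make the slurry by dissolving 0.8 g sodium alginate in 40 mL water at 50 °C, cooling, and adding 4 g cells in 20 mL water. Stir for an hour.
2. Drip half into the zinc bath and half into chilled 2% calcium chloride for reference, aiming for 1.5–2 mm beads.
3. Give both the full 12-hour cure, followed by three washes in 50 mM Tris at pH 7.5.
4. Load 0.3 g beads per mL of 25 mM Tris at pH 7.0, add 10 mM ketone and 4% v/v isopropanol, and shake at 30 °C.
5. Sample at 2, 4, 8 and 24 hours, and recheck enantiomeric excess.

The recipe is unoptimized and lightly replicated, so let your own curves decide which beads go into the preparative run.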